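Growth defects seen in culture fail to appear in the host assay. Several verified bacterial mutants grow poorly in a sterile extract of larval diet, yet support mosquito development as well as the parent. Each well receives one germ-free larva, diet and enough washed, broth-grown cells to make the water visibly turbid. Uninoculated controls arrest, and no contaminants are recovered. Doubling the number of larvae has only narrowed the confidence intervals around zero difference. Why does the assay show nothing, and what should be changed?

The inoculum is probably too large. Visible turbidity means roughly ten million cells per mL or more, so the mutants hardly need to grow. The larva can eat the added cells, along with nutrients they accumulated in broth, which washing does not remove. More larvae only measure that saturated response more precisely. A small inoculum must build its biomass from the diet, which tests its metabolism.

1. Titrate the dose first. Test the parent and one or two of the weakest mutants at about 1,000, 10,000 and one million CFU/mL alongside the current dose, with 24 larvae each, equal food and uninoculated controls. Use the lowest dose at which the parent reliably supports development, then test every mutant at both that dose and the current one.
2. If needed, reduce carryover by growing the cells in minimal medium with just enough of any required supplement, then washing and starving them for a few hours. Confirm viable counts afterwards, since OD can mislead with sick mutants.
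3. Check whether the defect exists in the wells. Solid food and larval excretions may supply what the extract lacks. Count CFU on days zero, one, three and five in low-dose wells, with and without a larva, and in fourth instars. If mutants grow normally on food alone and larvae show no defect, use a leaner or defined diet. If they recover only with a larva present, the host is probably feeding them.
4. Once the dose is set, sharpen the readout by measuring larval length on day three or four and time to pupation, because final pupation rates can hide a substantial delay. Record adults, stalled larvae and deaths through day 14.

The titration with plate counts is the quickest way to separate these explanations. A difference that appears only at low doses implicates the inoculum. With normal bacterial counts it points to a metabolic contribution to the larva, while with reduced counts it may simply reflect poor growth or colonization. Adding heat-killed parent cells at the current dose tests whether biomass alone suffices, although failure is inconclusive because heating destroys some nutrients. Repeat any difference with at least three independent egg batches and cultures, and confirm it by complementation or supplementation.

Not every pathway need be masked this way. If mutants remain far less abundant than the parent at low doses and larvae still develop on time, with confidence intervals that exclude a meaningful loss, accept the result. Those genes then matter for bacterial growth but are dispensable for supporting development at that dose and on that diet.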